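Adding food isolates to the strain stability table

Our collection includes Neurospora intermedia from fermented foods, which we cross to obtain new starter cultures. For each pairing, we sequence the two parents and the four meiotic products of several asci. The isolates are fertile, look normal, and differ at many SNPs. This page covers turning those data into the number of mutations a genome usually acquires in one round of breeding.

1. Examine rid in every parent, and test unproven isolates in a pilot cross. Healthy wild strains can lack normal repeat-induced point mutation (RIP), as N. crassa Mauriceville (FGSC2225) largely does, even with a proficient partner. Whether our isolates behave similarly must be checked.

2. Trace each 2:2 mutation to its parent using adjacent SNPs, scoring it once per ascus. One active parent can make pooled data look normal.

3. Look for strand-clustered C-to-T or G-to-A changes in each parent's duplicated DNA. RIP precedes nuclear fusion, so each genome needs its own evidence.

4. Divide counts in duplicates, their 400 bp flanks and other DNA by the respective recovery of simulated mutations, because detection differs among them. Divide each parent's sum by the ascus count.

5. Enter only proficient genomes in the usual rate, drawing on several crosses, and record deficient ones separately. Averaging an active genome with an inactive one loses about half the rate.

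6. Mark confirmed proficient isolates as hosts for any duplication meant for RIP, since a deficient host will probably leave it nearly untouched.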